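The first tinge of brown in a bacterial culture making pyomelanin is the time to find the pigment's precursor. By the time the flask is dark, that compound may have gone, probably through rapid oxidation, and the wrong pathway gets the credit.

In fish tanks, antibiotics shift the water's bacterial community, but it can resemble controls soon after dosing stops, possibly because the water is exchanged. Both signals expire while the experiment is still running.

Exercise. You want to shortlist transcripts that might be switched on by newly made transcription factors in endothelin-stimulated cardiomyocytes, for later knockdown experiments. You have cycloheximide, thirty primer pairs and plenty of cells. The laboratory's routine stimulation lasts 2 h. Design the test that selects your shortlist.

Solution. Copying the routine would leave the opening of the response unsampled, and transient evidence is lost in such gaps. Inhibition corresponds to the precursor or the shifted community. It fades as RNA catches up, probably because cycloheximide also activates stress kinases and removes feedback repression. You would discard good candidates as immediate early.

Normal induction at 2 h does not justify that label, even if cycloheximide alone does little. Establish onset with 0.5, 1, 2 and 4 h samples. At onset and afterwards, measure untreated (U), stimulated (S), drug-only and combined (B) cells. Calculate inhibition as 1 − (B − U)/(S − U), and include transcripts losing 20–80% early as probable second phase, alongside those blocked more strongly.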